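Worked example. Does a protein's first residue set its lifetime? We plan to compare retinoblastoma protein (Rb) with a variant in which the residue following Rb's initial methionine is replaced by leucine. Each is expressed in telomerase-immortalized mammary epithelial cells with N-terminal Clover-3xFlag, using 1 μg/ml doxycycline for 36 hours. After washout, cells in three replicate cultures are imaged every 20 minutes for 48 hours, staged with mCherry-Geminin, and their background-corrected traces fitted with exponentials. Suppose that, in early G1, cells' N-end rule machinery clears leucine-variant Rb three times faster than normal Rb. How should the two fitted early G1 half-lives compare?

I am measuring the loss of Clover fluorescence, so I need to ask what the degradation machinery sees on that fusion. The N-end rule recognizes a residue at the free N terminus, including its alpha-amino group. With Clover-3xFlag in front, both constructs begin with the same Clover sequence, and the substituted leucine sits roughly 260 residues into the chain. The tag therefore removes the very signal being tested.

Could cleavage expose the leucine? It would have to occur precisely at that junction, which nothing here provides, and it would detach Clover from the Rb being degraded. The substitution might instead alter an internal degron, but that is unlikely for one junction residue and would not be an N-end rule effect.

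I expect essentially equal early G1 half-lives, a ratio near one rather than three, with both fusions turning over through Rb's other degradation routes. That is exactly what I would see if the N-end rule had no effect on Rb at all.

To test it, I would move Clover to the C terminus and use ubiquitin-X-Rb-Clover fusions, whose cleavage exposes the chosen residue. Moving the tag alone is insufficient, because methionine aminopeptidase generally leaves methionine in place before leucine.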